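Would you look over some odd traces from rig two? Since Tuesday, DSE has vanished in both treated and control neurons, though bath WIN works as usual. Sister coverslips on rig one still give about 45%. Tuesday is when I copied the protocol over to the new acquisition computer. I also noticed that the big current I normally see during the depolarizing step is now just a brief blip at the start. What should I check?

Your depolarizing step has probably been shortened in the copy, perhaps from seconds to milliseconds. That would explain the blip and leave too little calcium entry for DSE, while sparing WIN.

1. Compare the step with rig one's, checking duration, units and sampling rate. It should typically hold 0 mV for 3 to 10 seconds and fit within the sweep.

2. Run it on a model cell and watch the amplifier's voltage output, since the protocol preview won't show what's delivered.

3. If the duration is right but the voltage is too small, check command scaling, output channel and telegraphs. The blip may just be a capacitive transient.

Then confirm DSE in a control neuron, and exclude rig two's DSE data since Tuesday. Check the other copied protocols too.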